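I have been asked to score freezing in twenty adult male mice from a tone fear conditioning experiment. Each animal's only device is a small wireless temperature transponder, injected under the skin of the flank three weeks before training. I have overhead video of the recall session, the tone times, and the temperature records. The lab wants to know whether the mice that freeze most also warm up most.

The word "wireless" makes me stop and check where the hardware sits. A transmitter and battery on the skull can lead even a grown male to rest the load against the floor or wall, with his nose lowered or his head tipped. Rest and freezing then look the same to both software and people. With that kind of equipment I would pilot first, and fall back on a lighter assembly or a separate behavioral cohort.

These transponders are in the flank. There is nothing on the head to support, so ordinary video scoring is appropriate.

I will hand score a sample of baseline and tone clips without looking at the temperatures, defining freezing as no movement except breathing for at least one second. I will set the motion threshold to match, confirm it on other clips, and apply it to every animal. After checking that freezing is low before the first tone and rises when it plays, I will plot each mouse's percentage of tone time spent freezing against its temperature change from baseline.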